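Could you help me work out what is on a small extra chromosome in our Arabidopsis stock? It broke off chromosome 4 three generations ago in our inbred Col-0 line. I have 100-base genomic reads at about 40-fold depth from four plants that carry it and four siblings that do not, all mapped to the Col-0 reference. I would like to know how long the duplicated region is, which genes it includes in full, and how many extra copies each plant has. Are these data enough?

The useful detail is that your fragment arose only three generations ago, in the same background as the reference. Its introns and exons will be practically identical to the reference sequence, so your short reads are enough.

Coverage becomes ambiguous with old copies, whose introns may diverge until reads no longer align. A complete gene then shows excess only over its exons and can be mistaken for a retrocopy. That situation calls for long reads, with separate genomic and splice-aware alignments. Your fragment has had no time to diverge that way, so use an ordinary depth comparison.

1. Process all eight libraries with the same duplicate and mapping-quality filters. Mask repeats and exclude organellar sequence, which would distort the averages.

2. Divide each plant's depth by its genome-wide mean. In windows of about one kilobase, divide each carrier's value by the noncarrier average to obtain R. Drop windows with poor noncarrier coverage, since they can give falsely high ratios.

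3. Plot R along chromosome 4 and mark the continuous raised blocks. Their combined span estimates the duplicated length in mappable sequence. It will not capture the size of centromeric repeat arrays.

4. Estimate extra copies as 2R − 2 over single-copy sequence. A ratio near 1.5 means one extra copy, and a ratio near 2 means two. Intermediate values can occur if some cells have lost the fragment.

5. Overlay the gene annotation. List genes lying wholly inside a block as complete, and those crossing an edge as partial. Use finer windows and split reads to refine the edges. Expect introns and exons to rise together within each block.

6. Check that the same boundaries appear in all four carriers and that the siblings show no increase.

You can then report the length, gene list and copy numbers directly from the coverage.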